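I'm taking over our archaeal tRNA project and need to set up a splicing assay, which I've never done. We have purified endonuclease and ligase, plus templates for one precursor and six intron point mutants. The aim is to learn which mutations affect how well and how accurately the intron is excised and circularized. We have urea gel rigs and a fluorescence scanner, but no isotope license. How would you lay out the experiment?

I'd run unlabeled time courses stained with SYBR Gold, then sequence the junctions for accuracy.

Transcribe and gel purify all seven precursors, then refold by heating and cooling, adding magnesium as they cool. Start with 200 nM RNA and titrate the enzymes on wild type, at a temperature suited to your organism. If your ligase is RtcB, include about 1 mM each of GTP and manganese.

Compare no enzyme, endonuclease alone and both enzymes to separate cleavage from ligation defects. Sample at 0, 2, 5, 15 and 45 minutes into formamide/EDTA, run 10% urea gels, and quantify triplicates.

Circles migrate anomalously, so confirm them with RNase R. Finally, amplicon sequence RT-PCR products from the circles (using divergent primers) and joined exons, since gels can miss single nucleotide shifts. Conversely, a shifted or doubled circle band may just reflect folding that survives urea, so score a mutant as miscut only if its junction sequence differs.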